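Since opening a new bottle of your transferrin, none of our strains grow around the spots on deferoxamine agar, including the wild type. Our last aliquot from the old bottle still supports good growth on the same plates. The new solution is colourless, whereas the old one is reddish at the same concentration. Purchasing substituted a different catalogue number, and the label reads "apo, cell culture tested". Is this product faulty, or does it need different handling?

The product is almost certainly fine, but it needs loading with iron. "Apo" means iron-free, and the red colour of your old solution comes from bound iron, so the new spots give your strains nothing to feed on.

The easiest fix is to reorder the old catalogue number, or holo-transferrin from the same species, and mark it "no substitutions". To use the bottle you have:

- Dissolve it at 10 mg/ml (about 125 µM) in 50 mM Tris, 150 mM NaCl and 20 mM fresh sodium bicarbonate, pH 7.5 to 8. The bicarbonate is essential for iron binding.
- Make fresh 10 mM ferric chloride in 100 mM sodium citrate, which keeps the iron soluble.
- Add 7.5 µl per ml of protein for about 30% saturation, or 25 µl for nominally full saturation. Match the old product if you know its loading. Otherwise, 30% is a common choice and leaves less stray iron.
- Leave it for an hour at room temperature, then overnight at 4 °C. It should turn salmon pink, or deeper red if fully loaded.
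- Dialyse against three changes of at least 100 volumes of the same buffer, since leftover iron can feed strains that cannot use transferrin.
- Sterilise through a low-binding 0.22 µm filter, adjust to your usual concentration and freeze in single-use aliquots.

If no colour develops, check the pH and remake the bicarbonate. You can also compare absorbance at 465 nm with the old solution, expecting roughly 0.5 to 0.6 for fully loaded protein at 10 mg/ml. If it turns red but still supports no growth, check the source species, because many bacterial receptors accept only their host's transferrin.

Save your remaining old aliquot to spot beside the loaded batch, untreated apo protein and final dialysis buffer. The wild type should grow only around the two iron-loaded proteins, and a receptor mutant, if you have one, should grow around none.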